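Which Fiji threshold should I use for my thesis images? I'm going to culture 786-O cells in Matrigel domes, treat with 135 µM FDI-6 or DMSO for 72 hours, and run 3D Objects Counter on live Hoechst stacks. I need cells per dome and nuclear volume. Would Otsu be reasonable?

Thresholding is the smaller issue. That exposure leaves roughly half of 786-O cells in gels without a Hoechst-visible nucleus, so your counter would skip them.

Add calcein-AM to show live bodies, overlay it with Hoechst and transmitted light, and focus through about 100 cells per group. If treated nuclei are missing where equally deep controls stain well, try segmenting bodies without requiring nuclei. That workaround still needs validating, so compare it with blinded hand counts. Group DNA pieces by body, and present nuclear volume together with the fractions of cells whose nuclei are undetectable or fragmented.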